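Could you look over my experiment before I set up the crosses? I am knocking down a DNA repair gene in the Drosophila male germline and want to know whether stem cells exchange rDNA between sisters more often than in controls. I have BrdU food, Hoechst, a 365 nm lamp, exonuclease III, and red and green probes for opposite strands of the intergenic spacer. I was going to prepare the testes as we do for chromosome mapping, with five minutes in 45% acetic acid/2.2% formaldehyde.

The change that matters most is to **bring the acetic acid down to 13% and use 4% formaldehyde**. Keep your mapping fixative for heat-denatured FISH. For CO-FISH, five minutes in it can harm DNA enough that probes bind whether or not BrdU was incorporated. Acid breaks probably allow the exonuclease to chew into the strand you meant to keep, so you could score false exchanges and overlook real ones in either genotype.

Here is the plan. Put 1 mM EDTA in your solutions, leaving it out of the digest and the rinse just before it.

1. Give the males BrdU food for 16–18 hours, which labels one S phase in stem cells dividing roughly every 12 hours. Keep some of each genotype on plain food.
2. Prepare the fixative from 620 µL water, 250 µL 16% formaldehyde and 130 µL glacial acetic acid.
3. Let dissected testes swell for 5–10 minutes in 0.5% sodium citrate, and fix them for 4–5 minutes.
4. Squash them and freeze the slides in liquid nitrogen. Flick off the coverslips, pass through ethanol and dry.
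5. After rehydrating, give 15 minutes of RNase A at 37°C. Postfix with 4% formaldehyde/PBS, then dehydrate and dry again.
6. Apply Hoechst 33258 at 0.5 µg/mL for 15 minutes, followed by 5,400 J/m² from your lamp.
7. Rinse, then add exonuclease III at 3 U/µL for 15 minutes at 37°C.
8. Follow a wash with 10 minutes in room-temperature 50% formamide/2× SSC and a cold ethanol dehydration.
9. Add denatured, chilled probes to the undenatured slides and leave them at 37°C for 16 hours.

Examine the fully processed plain-food samples first, because they should be virtually dark. The recipe reflects bench experience rather than formal optimization, so if you see signal, go lower in acid until it disappears and chromosomes remain legible. Then confirm that red and green occupy opposite sisters in labeled, unexchanged chromosomes, and begin counting.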